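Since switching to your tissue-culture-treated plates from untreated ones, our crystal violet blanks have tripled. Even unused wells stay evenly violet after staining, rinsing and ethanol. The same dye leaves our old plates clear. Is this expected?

Some increase in background is plausible with tissue-culture-treated plates, and the surface is the likeliest cause here. The treatment adds negatively charged groups to polystyrene, which can bind positively charged crystal violet. Even staining of unused wells, with the same dye leaving untreated plates clear, fits that explanation. Obvious colour that survives ethanol is more than I'd accept as routine, though, and could reflect the particular surface or lot.

If your assay worked on untreated plates, going back to them is the simplest fix. It also keeps your results comparable, because the treatment can change cell attachment as well as the blank. If you need the treated surface, I'd try the following:

1. Compare both plate types side by side using empty wells, and include a second treated lot if you have one. If only one lot stains strongly, request a replacement. Check the packaging for an additional coating, too.

2. Use filtered 0.1% crystal violet for 10 minutes, then rinse three or four times, until the water runs clear. If you already use 0.1%, try 0.05% and check that your positive control still gives a good signal.

3. Extract with 30% acetic acid for 15 minutes. Acid helps release dye held by charge, although that can also bring more background into solution, so compare both blanks and positive controls with your ethanol method.

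4. Transfer the extract to a clean, untreated plate before reading at 570 to 595 nm. Dye still stuck to the original wells then won't contribute. Trying this with your current ethanol extraction is the quickest test, and it may be all you need.

5. Include at least six stained medium-only blanks on every plate and subtract their mean.

Your existing results may be usable if the blanks are consistent and the samples are well above them, but treat weak positives cautiously and don't pool the two plate types. If the background remains high, send the supplier's technical support the lot number, your protocol, blank readings and a photograph of both plates.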